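A cell biologist would naturally assume that S94A, a mutation that stops the gene regulator YAP binding its partner TEAD, reveals which responses need TEAD. Yet it also weakens association with another partner, SRF. In mammary cells it can abolish responses that removing TEAD actually increases.

A modeller may shuffle a simulated neural network's connections to erase its learned wiring. Shuffling can also leave some neurons short of inhibition, probably destabilising activity, so the collapse in performance exaggerates what wiring contributes. The mechanisms differ, but each intervention takes away more than its label says.

Exercise.

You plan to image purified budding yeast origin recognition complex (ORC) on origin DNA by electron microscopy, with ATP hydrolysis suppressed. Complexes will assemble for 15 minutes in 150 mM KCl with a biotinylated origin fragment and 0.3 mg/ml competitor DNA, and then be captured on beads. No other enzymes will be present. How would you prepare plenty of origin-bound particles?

Solution. The job requires stopping one activity while keeping another in the same complex. Activities that rest on common parts often fail together, so the chosen block must be known to spare binding.

The obvious candidate is Orc4-R267A, which lacks an arginine needed for hydrolysis. It is our S94A or our shuffle, and origin binding is the unintended casualty. You would risk a poor yield, and might decide that stable complexes require hydrolysis.

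Analogy cannot give the size of the loss, but it is known. The mutant appears normal in mild footprinting assays, yet in gel shifts at this salt and competitor level it misses the roughly sevenfold stimulation that wild type gets from ATP. Assemble wild-type ORC with ATPγS instead, since this slowly hydrolysed analogue supports about as much binding as ATP. Confirm occupancy by gel shift in your assembly buffer, and keep ATPγS present during capture and washing.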